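## Cytosolic protein can stay in the pellet at 100 nM KAE609

In *Plasmodium falciparum* leakage assays, which use the PfATP4 inhibitor KAE609 and then saponin, at least one cytosolic enzyme leaks only partly at 100 nM KAE609 but completely at 1 µM. Its isoform with an organelle-targeting leader mostly stays in the pellet, and strong mitochondrial and apicoplast signals persist at 1 µM.

The usual reading is that once aldolase is gone, whatever remains is organellar or membrane-bound. But aldolase can disappear at 100 nM, so this reading risks assigning unreleased cytosolic protein to an organelle. Cytosolic proteins might differ in how readily they escape, though this is unproven. Alternatively, a few parasites might stay sealed, holding too little aldolase to detect. Either way, aldolase loss is necessary but insufficient.

## Run three doses on responsive trophozoites

Use synchronized trophozoites (about 30–34 h) in normal-sodium medium. Rings and low-sodium-adapted parasites do not become saponin-sensitive, and whether 1 µM overcomes this is not established. Rings in mixed cultures could therefore leave cytosolic protein in the pellet. Validate each saponin lot for drug-dependent aldolase release, because some lots fail with another PfATP4 inhibitor.

Treat 1 × 10^7 trophozoite-infected cells per condition with 0, 100 nM and 1 µM KAE609 for 2 h, then apply 0.05% saponin and wash twice with PBS. Blot the pellets for your target, aldolase and the membrane protein EXP2. Aldolase should disappear only with drug, and EXP2 should stay. If aldolase remains after drug treatment, check stage and saponin before raising the dose.

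By default, base your conclusion on the 1 µM sample. For this enzyme, dose-dependent release holds with different tags and with endogenous or episomal expression. The minimum sufficient dose is unknown, and slight organelle leakage at 1 µM is not excluded. Clean separation is unproven for other proteins, other organelles and resistant lines, so check any residue before assigning it a location.

## Decide what the residue means

Run the three pellets beside a few dilutions of the no-drug pellet. If aldolase fades before your target in the dilutions, improve its detection before trusting its absence.

If the target is gone at 1 µM, treat this as cytosolic behavior, and do not call any 100 nM residue organellar.

If some target remains at 1 µM with aldolase gone, it is a candidate organellar or membrane pool, even if the band weakened with dose. Look for a dose plateau before quoting a retained percentage, and confirm the location by imaging with organelle markers.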